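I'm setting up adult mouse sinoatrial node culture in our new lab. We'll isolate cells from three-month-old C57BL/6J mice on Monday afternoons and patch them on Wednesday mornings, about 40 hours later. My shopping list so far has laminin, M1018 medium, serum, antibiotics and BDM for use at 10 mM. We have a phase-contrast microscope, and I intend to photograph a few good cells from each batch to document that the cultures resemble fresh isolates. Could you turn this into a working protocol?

Order (S)-nitro-blebbistatin, and build your protocol around it at 20 µM. In M1018 with 10 mM butanedione monoxime (BDM), these cells shorten and round up by 40 hours, as they do with no drug, whereas the nitro compound preserves both length and spindle shape. A few cells still look fresh in BDM, so your photographs could make a poor culture look fine. Labs differ on this, with some reporting good preservation in BDM, so make your first three isolations a comparison.

1. Prepare M1018 at 10.7 g/L with 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine and 10% fetal bovine serum.
2. Divide each isolation among no drug, 10 mM BDM and 20 µM (S)-nitro-blebbistatin, and plate on laminin.
3. Photograph wide, randomly chosen fields in every dish for your 0-hour baseline.
4. Incubate for four hours at 37°C in 5% CO2. Then change to serum-free medium, keeping each dish's drug the same.
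5. Photograph random, wide fields again at 40 hours.
6. For both times, calculate spindle percentage as 100 × elongated cells / all cells, with rounded cells included in the total. Measure length along each cell's midline, since a cell can shorten and still look elongated. Count cells per field too, so that detachment cannot pass for good preservation.
7. Wash out the drug before patching. After culture in the nitro compound, expect firing rate, diastolic potential and action potential amplitude to resemble those of fresh cells.

If (S)-nitro-blebbistatin preserves the cells best, make it your standard. If BDM preserves them well and is no worse, keep BDM and confirm that the cells function normally. If all three conditions decline, go back over your isolation, medium and doses. Should you lack the animals for a comparison while setting up, start with 20 µM (S)-nitro-blebbistatin.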